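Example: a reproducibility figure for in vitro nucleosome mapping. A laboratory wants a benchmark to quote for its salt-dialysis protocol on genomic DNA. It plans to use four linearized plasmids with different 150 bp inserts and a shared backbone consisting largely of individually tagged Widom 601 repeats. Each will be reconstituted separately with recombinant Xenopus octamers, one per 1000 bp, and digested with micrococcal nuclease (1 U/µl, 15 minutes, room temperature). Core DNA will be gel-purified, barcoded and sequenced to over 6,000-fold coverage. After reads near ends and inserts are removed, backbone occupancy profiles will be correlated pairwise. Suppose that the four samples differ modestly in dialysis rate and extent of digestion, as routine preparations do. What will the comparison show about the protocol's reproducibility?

A correlation between occupancy profiles compares the variation shared along the DNA with the variation between preparations. It therefore depends on the template as well as on the protocol, and the main question is whether this backbone can stand in for genomic DNA.

Widom 601 was selected for exceptionally strong nucleosome positioning. At one octamer per 1000 bp, these sites outnumber the octamers and will capture most of them. Each profile will consist of tall peaks at the same 601 positions, separated by nearly empty linkers. Modest changes in dialysis rate will scarcely move those peaks, while changes in digestion will mostly trim their edges or alter their heights. The tags allow reads to be assigned to individual repeats, but do not weaken this pattern.

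Genomic DNA offers many overlapping sites with much smaller differences in affinity. There, dialysis rate can change which sites are filled, and the preference of micrococcal nuclease for AT-rich DNA can change which cores survive. The size of the effect is easily illustrated. If shared positional variance is 100 times the preparation variance, the correlation is about 0.99. If it is only three times as large, the same noise gives 0.75. These figures are illustrative, but a large difference in contrast is just what 601 is designed to produce.

The different inserts matter little, since nearby reads are removed and the octamers are sparse. Deep coverage makes counting noise negligible, but does not make the template more representative.

The comparison will most likely give very high correlations, roughly 0.95 or above, that overstate reproducibility on genomic DNA. They would show that 601 positioning survives routine variation, which makes a useful positive control. A quotable benchmark requires independent reconstitutions and digestions of genomic DNA, or a representative set of genomic clones, at the intended loading and depth, with any 601 spike-in excluded from the correlation.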